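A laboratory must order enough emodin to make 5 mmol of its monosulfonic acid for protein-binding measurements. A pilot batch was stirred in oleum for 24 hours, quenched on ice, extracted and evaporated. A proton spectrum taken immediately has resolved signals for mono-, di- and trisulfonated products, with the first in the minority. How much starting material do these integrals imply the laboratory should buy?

Each integral I is proportional to the amount of a species times the number n of contributing protons. Its mole fraction is therefore xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ).

Dividing 5 mmol by x(mono) assumes those fractions are fixed. However, excess sulfur trioxide was what sustained the heavier sulfonation, and after quenching the reaction runs backward. For emodin stirred in acetonitrile/hexane at room temperature, the trisulfonated and all disulfonated forms become one monosulfonic acid within about three hours. No disulfonated term survives, so:

available fraction ≈ x(mono) + x(di) + x(tri).

That sum is near one. The order then depends on overall isolated yield, roughly three quarters, giving about 7 mmol, or 1.9 g, of emodin.

Verify this on the pilot before scaling up. Stir the whole unneutralized crude in those solvents, and measure both layers and any solid against an internal standard at one and three hours. The monosulfonic acid should gain what the others lose, without parent emodin forming. Then purify on silica with 10:1 ethyl acetate/ethanol, and base the final order on the weighed yield.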